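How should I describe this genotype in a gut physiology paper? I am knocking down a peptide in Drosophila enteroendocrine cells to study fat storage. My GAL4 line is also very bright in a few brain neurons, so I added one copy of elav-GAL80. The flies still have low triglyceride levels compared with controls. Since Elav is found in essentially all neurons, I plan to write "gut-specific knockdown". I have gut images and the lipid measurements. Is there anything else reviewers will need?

They will need to see the nervous system of that genotype, because those very bright neurons are the cells most likely to remain active.

GAL80 inhibits GAL4 by binding it, so each cell needs enough GAL80 for the GAL4 it makes. Elav staining does not tell you whether your transgene supplies that much. Nor does a convincing elav-GAL4 pattern, because GAL4 amplifies promoter activity that may be too weak to supply a useful dose of GAL80. Here is what I would do.

1. List the cell groups your driver labels in the brain, nerve cord and gut. Note the brightness of each and whether it contains Elav.
2. Provisionally expect loss in moderately driven Elav-positive cells and retention where Elav is undetectable. Mark the brightest neurons as possible escapers.
3. Put UAS-GFP into the experimental genotype, keeping the same GAL80 insertion and copy number. Image these flies beside siblings lacking GAL80, with identical settings. Co-stain for Elav and a marker of the neurons in question so that you can find them without GFP. Confirm that the gut cells stay labelled too.
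4. Score projections as well as cell bodies. A remaining axon can reveal a cell that you would miss in a count.
5. If neurons remain labelled, try a second GAL80 copy or a different GAL80 expressed in those cells. Image again, then repeat the triglyceride assay in the new genotype.
6. Describe the knockdown according to what you see. If neurons persist, it affects the gut plus those neurons, and either could explain the lean flies. If the neurons are dark and the phenotype survives, a gut origin is supported.

I cannot tell you that your line will escape. Repression depends on the driver, cell type, insertion and dose, so someone else's success with elav-GAL80 does not settle your case.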